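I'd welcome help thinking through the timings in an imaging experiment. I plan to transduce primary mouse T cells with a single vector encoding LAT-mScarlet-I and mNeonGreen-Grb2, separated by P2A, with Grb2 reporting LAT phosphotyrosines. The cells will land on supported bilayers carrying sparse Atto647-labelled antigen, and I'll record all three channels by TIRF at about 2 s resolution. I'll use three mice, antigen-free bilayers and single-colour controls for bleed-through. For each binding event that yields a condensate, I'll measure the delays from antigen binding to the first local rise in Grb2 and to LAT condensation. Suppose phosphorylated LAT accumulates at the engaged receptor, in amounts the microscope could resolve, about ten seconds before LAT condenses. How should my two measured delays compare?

The delay to the Grb2 rise should be about ten seconds shorter than the delay to LAT condensation, because Grb2 binds phosphorylated LAT without needing a condensate.

That lead could disappear if the reporter responded slowly or the early signal were lost in the background. However, SH2 binding from the cytosol should equilibrate within roughly a second, and you have stipulated a resolvable amount of phosphorylated LAT. Ten seconds spans about five frames, so sampling uncertainty of a frame or so will not hide it.

The simple expectation holds. Paired within each event, you should see antigen binding, then Grb2 recruitment, then condensation roughly ten seconds later.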